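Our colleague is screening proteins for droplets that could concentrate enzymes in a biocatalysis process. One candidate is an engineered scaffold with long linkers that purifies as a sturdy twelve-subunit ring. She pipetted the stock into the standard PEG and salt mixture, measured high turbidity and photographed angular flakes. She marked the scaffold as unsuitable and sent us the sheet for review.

Flakes like these can arise when assembly ties up flexible linkers and PEG packs the whole rings together. Her screen therefore leaves the free subunits untested. She should seek the minimum urea that separates the rings, judged by light scattering, without unfolding the core, judged by circular dichroism. If there is such a concentration, she should expose the scaffold to urea first, maintain that level when PEG and salt go in, and image again. A variant with a disrupted ring interface, tested without urea, would show whether any droplets reflect disassembly rather than denaturation.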